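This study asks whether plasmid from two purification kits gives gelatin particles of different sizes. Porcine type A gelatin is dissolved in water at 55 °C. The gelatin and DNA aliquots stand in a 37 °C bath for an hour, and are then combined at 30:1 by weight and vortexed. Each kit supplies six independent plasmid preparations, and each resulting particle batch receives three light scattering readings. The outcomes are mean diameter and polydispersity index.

Oversized, uneven particles are a concern when plasmid is added to gelatin that is still near its 55 °C dissolution temperature. Here both solutions have reached 37 °C beforehand, so that cause is absent and the ordinary analysis applies. We will average the three readings for each batch and treat the plasmid preparation as the independent unit. We will compare kits using Welch's t test, reporting the difference in diameter with its 95% confidence interval, and summarize polydispersity likewise. The mixing procedure needs no alteration.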